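Viable counts are meant to map bacteria around a colony swimming through soft agar. Planning dilutions from the density at which broth turns cloudy can underestimate numbers a hundredfold, possibly because hazy agar conceals cells and some swim ahead.

In sequencing a poultry reovirus, a culture-adapted control errs the other way. It yields far more viral reads than field isolates, possibly through higher titer, so runs planned around it fall short. Both forecasts lean toward their source.

**Exercise**

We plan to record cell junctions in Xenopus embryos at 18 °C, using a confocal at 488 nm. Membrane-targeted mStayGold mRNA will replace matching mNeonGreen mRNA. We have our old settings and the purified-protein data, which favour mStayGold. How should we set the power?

**Solution**

These data also come from outside the intended sample, and may make it seem more like their source than it is. Pure protein takes the place of the broth or the adapted strain. Cool frog cells may accumulate the two working proteins unequally, so cutting power could lose faint junctions.

In day-old zebrafish, mStayGold bleaches more slowly than mNeonGreen but is no brighter, for unknown reasons. Frogs may differ, so measure. Co-inject each mRNA with equally tagged mScarlet3, and image about 20 embryos per construct at the intended stage and temperature, using identical settings. Calculate background-subtracted green/red ratios. Divide the old power by mStayGold's ratio relative to mNeonGreen's, keeping it unchanged if they are indistinguishable.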